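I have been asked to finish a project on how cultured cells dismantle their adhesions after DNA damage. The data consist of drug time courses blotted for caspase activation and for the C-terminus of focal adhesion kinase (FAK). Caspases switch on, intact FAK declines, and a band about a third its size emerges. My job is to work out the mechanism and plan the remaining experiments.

I am tempted to order cleavage-site mutants, but have I any evidence that one band becomes the other? Damage can induce transcription of FRNK, the gene's separately expressed C-terminal product, while FAK is lost for unrelated reasons. That would give these same blots, caspases included. So I will begin by stressing cells that cannot make FAK but retain the FRNK transcription unit. If the small band emerges without its supposed parent, I have new synthesis and FAK loss to explain separately. If it needs the parent, I will pursue cleavage.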